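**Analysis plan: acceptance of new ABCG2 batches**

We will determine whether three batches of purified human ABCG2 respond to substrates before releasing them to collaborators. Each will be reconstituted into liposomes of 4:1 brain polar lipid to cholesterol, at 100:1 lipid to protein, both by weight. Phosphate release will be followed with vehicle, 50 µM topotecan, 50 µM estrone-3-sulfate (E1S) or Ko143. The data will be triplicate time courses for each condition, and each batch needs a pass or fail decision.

Substrate responses will be scored in the ordinary way, as increases in ATP hydrolysis. That expectation fails for 50 µM topotecan when ABCG2 sits in MSP1D1 nanodiscs of brain polar lipid and cholesteryl hemisuccinate, where the drug lowers the rate despite being a substrate. Our batches will be in brain lipid and cholesterol liposomes, in which both topotecan and E1S stimulate at this concentration. The standard reading therefore applies.

1. All reactions will run at 37 °C with 2 mM ATP and 10 mM MgCl₂. Solvent content will be matched across conditions, and protein-free liposomes will provide the background.

2. Signals will be converted to phosphate using a standard curve. We will fit a slope to the linear part of each time course, subtract the background slope, and divide by the amount of ABCG2.

3. Each treated rate will be divided by the vehicle rate from the same reconstitution. We will report absolute rates alongside these ratios, with the spread among replicates. Triplicates will be treated as technical repeats of one batch.

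4. A topotecan or E1S ratio that exceeds one by clearly more than the replicate scatter will count as substrate stimulation. Both compounds are already known to be transported, so this acceptance test needs no uptake experiment to classify them.

5. A strong decrease with Ko143, an established inhibitor, will be read as inhibition of ABCG2. If Ko143 has no effect, we will troubleshoot the preparation, including checks for inactive transporter and contaminating ATPases.

6. If either substrate fails to stimulate, we will hold the batch, check the compound stock and repeat the reconstitution.

Any batch that is stimulated by both substrates and strongly inhibited by Ko143 will pass and be released.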